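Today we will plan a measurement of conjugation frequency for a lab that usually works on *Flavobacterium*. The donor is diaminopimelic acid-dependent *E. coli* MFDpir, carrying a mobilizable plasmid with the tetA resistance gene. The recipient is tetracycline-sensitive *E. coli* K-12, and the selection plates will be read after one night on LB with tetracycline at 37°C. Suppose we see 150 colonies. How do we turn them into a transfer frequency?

We count them as transconjugants and divide by the number of recipients.

Some of you will remember a case in which that reasoning fails. When *Flavobacterium psychrophilum* is the recipient, tetracycline-TYES plates kept at 18°C can show hundreds of colonies after six or seven days, even with a plasmid-free donor. For that work we select with gentamicin. But look at what is on today's plate. The recipient is *E. coli* K-12, and we read it the next morning. There is no *Flavobacterium* to grow and no week of incubation. Overnight tetracycline selection of sensitive K-12 is a dependable, standard procedure, so we go ahead in the ordinary way.

First, grow the donor in LB with tetracycline and 0.3 mM diaminopimelic acid, and grow the recipient in plain LB. Wash both cultures to remove the antibiotic.

Second, mix equal amounts, spot the mixture onto LB agar containing diaminopimelic acid, and leave it for two hours at 37°C.

Third, scrape the spot into 1 mL of LB, wash the cells, resuspend them in the same volume, and prepare tenfold dilutions.

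Fourth, spread 0.1 mL portions on LB with 10 µg/mL tetracycline and on plain LB. Neither contains diaminopimelic acid, so the donor cannot form colonies. The tetracycline plates count recipients that gained the plasmid, and the plain plates count all recipients.

Fifth, incubate overnight and convert each count to a concentration by dividing by the plated volume and the dilution.

Say our 150 colonies come from the thousandfold dilution. That means 1.5 × 10⁶ transconjugants per mL. If the plain plate has 100 colonies at the millionfold dilution, there are 1.0 × 10⁹ recipients per mL. Divide the first by the second, and report 1.5 × 10⁻³ transconjugants per recipient.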